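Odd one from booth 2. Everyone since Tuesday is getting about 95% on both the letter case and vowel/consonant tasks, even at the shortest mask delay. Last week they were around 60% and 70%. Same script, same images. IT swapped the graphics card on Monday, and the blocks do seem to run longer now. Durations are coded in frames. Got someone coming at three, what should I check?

The new card has almost certainly reset the monitor to a lower refresh rate, probably 60 Hz. If you were at 120 Hz, every duration coded in frames has doubled, which explains both the easier tasks and the longer blocks.

1. Check the current rate in the operating system's display settings and the monitor's own menu. Compare it with last week's logs or a matching booth, and restore the original rate and resolution.
2. If that rate isn't offered, check the cable and driver. An HDMI connection or adapter can limit the rate, so use DisplayPort or the original connection type, directly into the card. Unplug any mirrored second screen, and ask IT to install the manufacturer's driver if it is missing.
3. Time a few hundred screen flips from your experiment software. Expect 8.3 ms each at 120 Hz, 10 ms at 100 Hz and 6.9 ms at 144 Hz. A steady 16.7 ms means you are still getting 60 frames per second.
4. If the rate is right but flips are slow or uneven, set vertical sync to application-controlled, turn off variable refresh and frame caps, and run full screen.
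5. Reload any gamma calibration, then run a short block yourself. It should take as long as it did last week, and the shortest delay should be hard again.

If it isn't fixed by half past two, use another verified booth or rebook. Rescaling the frame counts is only a safe stopgap if every duration comes out as a whole number of frames, which may fail at your shortest delay.

Flag all booth 2 sessions since the swap and keep them out of the main analysis, since those people got different timings and are at ceiling. Note the faulty rate for your records, and warn anyone else using the booth. Afterwards, have the script measure and save the refresh rate at startup and stop if it is wrong.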